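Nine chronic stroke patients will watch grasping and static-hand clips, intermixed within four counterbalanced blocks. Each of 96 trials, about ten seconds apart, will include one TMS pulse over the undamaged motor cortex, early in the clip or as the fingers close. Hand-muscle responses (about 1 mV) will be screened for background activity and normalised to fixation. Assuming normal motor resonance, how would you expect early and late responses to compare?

I'm picturing what sets the size of each response: the excitability of the cortical and spinal neurons serving that muscle at the instant of the pulse. Motor resonance should raise it when the observed movement would recruit the same muscle. Slight voluntary contraction could do so too, but screening for background activity removes the main version of that problem.

Could the pulses themselves shift excitability? Single pulses ten seconds apart are a weak stimulus for plasticity, although modest drift over roughly sixteen minutes of trials is possible. To create an early versus late difference, that drift would have to line up with pulse timing. With trial types intermixed in counterbalanced blocks, both timings sample the same stretches of the session. Each trial also has only one pulse, so a late response never follows an early pulse in the same clip. I would expect drift to add some noise without setting the direction.

I also wonder about anticipation, since a pulse that has not arrived early becomes more predictable. That could alter late responses without any resonance, but it should also affect static clips at matched times. If resonance were absent, I would expect much the same early to late change for both kinds of clip, probably close to none.

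Assuming normal resonance, I expect larger responses as the fingers close than early in the grasping clip, particularly in a grasping muscle such as the first dorsal interosseous. Early responses should be near fixation or slightly above it, while late ones might be roughly 10 to 30 percent higher. Static clips should show little change. The telling result is therefore a greater late-minus-early difference for grasping than for the static hand, and it would describe the undamaged hemisphere.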